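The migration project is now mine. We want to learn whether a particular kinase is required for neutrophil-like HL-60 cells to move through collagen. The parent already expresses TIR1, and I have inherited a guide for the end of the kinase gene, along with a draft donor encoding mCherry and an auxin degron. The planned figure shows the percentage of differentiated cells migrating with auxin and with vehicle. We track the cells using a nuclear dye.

What would mCherry do for this figure? The dye handles tracking, and we never need to see the kinase. It would only simplify sorting and depletion checks, and it could cost us the result. Moving through a gel may take nearly full kinase activity. A weakened fusion could then leave both treatment groups equally stalled, although auxin destroys the protein exactly as intended.

So my first job is to redraw the donor as linker, minimal degron and HA. This is a sensible default, although size is only a likely cause of such failures and HA is no guarantee.

My second job is getting clones without red fluorescence. I can sort on transiently expressed fluorescent Cas9, grow up single cells, and genotype for tagging of every allele.

Third, I need an HA immunoblot across an auxin time course in differentiated cells. That sets the pretreatment time.

Fourth comes the collagen assay, with parent and tagged cells differentiated in parallel and each given auxin or vehicle. Good behavior on coated glass would not validate the line in a gel. I will count movers as a fraction of all cells, because their speed could stay normal while their number drops.

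Fifth, I will work out two quantities from three or more biological replicates. With P for untreated parent, V for tagged cells in vehicle and I for tagged cells in auxin, tagging costs 1 − V/P, and depletion removes 1 − I/V of the remaining migration. I am looking for almost no tagging cost and no auxin effect on the parent.

Finally, I am writing down the decision rule now. A V far below P, with I about equal to V, means I relocate or trim the tag, or perturb the kinase another way. It does not mean that migration is independent of the kinase.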